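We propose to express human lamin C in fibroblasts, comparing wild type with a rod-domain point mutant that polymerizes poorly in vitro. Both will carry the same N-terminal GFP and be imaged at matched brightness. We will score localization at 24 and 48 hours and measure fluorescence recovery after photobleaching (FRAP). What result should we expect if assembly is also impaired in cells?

**Review.** Readers may worry about the tag, but both proteins carry it, so it is controlled for. I looked harder at whether a second attachment could preserve the signal after the first fails. That happens when a fragment of the protein Alix loses one contact with its partner Gag, yet still binds through another.

For lamins, such cover can come from a farnesyl membrane anchor, which may keep a defective mutant at the rim and apparently immobile. It is why farnesylated lamins need testing with and without the anchor.

However, farnesylation requires a C-terminal CaaX motif, and lamin C has none. There is no anchor to remove, so the direct comparison is appropriate. Impaired assembly should appear as weaker rim incorporation, faster recovery or a larger mobile fraction. Proceed with the two constructs, scoring about 200 cells each and comparing FRAP in like compartments.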